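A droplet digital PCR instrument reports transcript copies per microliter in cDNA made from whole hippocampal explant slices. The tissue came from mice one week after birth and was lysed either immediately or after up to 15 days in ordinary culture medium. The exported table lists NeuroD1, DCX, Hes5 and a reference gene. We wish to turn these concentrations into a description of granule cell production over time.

Build the index from DCX, supported by Hes5, and leave NeuroD1 out. The reason follows from what a lysate contains.

Write total copies as T = nq + B, where n is the number of cells at the stage of interest, q is copies per such cell, and B is the contribution from all other cells. T tracks n proportionally if q is stable and B is small. Stage specificity in vivo guarantees neither condition after explanting.

NeuroD1 can remain near its initial abundance for two weeks while production shrinks to about a tenth. Maturing neurons might keep expressing it, enlarging B, although that is untested. Droplets measure only T, so greater precision cannot help.

Dividing by the reference cancels input: R = target copies/reference copies. Percentage of baseline is therefore 100 × R/(mean R in immediately lysed slices).

Without treatment, DCX and Hes5 approach half by day 3 and later 20–30%. Production falls further, so this index is not a rate. These sizes are provisional, and you should check the trend against BrdU/Prox1 counts in sister cultures.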